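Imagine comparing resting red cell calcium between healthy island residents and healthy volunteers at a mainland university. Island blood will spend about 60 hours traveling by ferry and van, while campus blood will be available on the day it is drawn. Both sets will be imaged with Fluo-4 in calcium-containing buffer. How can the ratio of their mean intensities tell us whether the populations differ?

Write a sample's intensity as F = F₀ × H, where F₀ is its fresh value and H is the effect of handling. For campus blood read immediately, H = 1, so:

observed ratio = fresh ratio × island H.

Adding donors cannot remove H. In room-temperature heparin or EDTA, it exceeds one within three days, making identical populations look different. How it divides between calcium and dye behavior is undetermined.

We therefore need H near one. Collect island blood in citrate-phosphate-dextrose-adenine (CPDA), transport it at 4°C, and image within 72 hours.

Is that certain to work? No. It preserves healthy cells' readings in simulated shipment, but laboratories disagree in their results, and real journeys may differ. Estimate H by holding several campus donors' blood that way for 60 hours, shaking periodically, and dividing each signal by that of the donor's fresh heparin blood in the same session.

Use cold CPDA if hemolysis stays near fresh levels and H's departure from one, including scatter, is small beside the difference sought. Otherwise, choose handling that passes or measure on the island.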